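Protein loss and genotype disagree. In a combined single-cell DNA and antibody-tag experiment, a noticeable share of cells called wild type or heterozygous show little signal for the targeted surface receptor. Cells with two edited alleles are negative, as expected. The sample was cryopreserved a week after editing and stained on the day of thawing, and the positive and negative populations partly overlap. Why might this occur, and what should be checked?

The likeliest explanation is weak receptor detection after thawing, given the overlapping populations. Consider these causes in order:

1. Thawing may have reduced surface receptor, or staining may be weak. Compare cells stained immediately with cells rested overnight, remove dead cells, block Fc receptors where relevant, and titrate the antibody.
2. Tag counts may be too shallow. If discordant cells are also low for unrelated markers, filter on total counts, normalize against background, and sequence deeper if the library is unsaturated.
3. Expression may really be low. Heterozygotes may make less protein, and some subsets or activation states may lack it, so compare genotypes within each subset.
4. An edited allele may have been missed. Dropout or a deletion removing a primer site can make a heterozygote look wild type. Even with intact primer sites, droplet assays can undercount deletions over roughly 40 bp in short amplicons, possibly because the shortened products yield too few reads. Check depth and nearby heterozygous SNPs, and see whether long deletions are more frequent in bulk amplicon reads from the same sample. Then use long-read sequencing or digital PCR if you suspect deletions extending past the primers.

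The quickest discriminator is flow cytometry on identically frozen unedited cells, before and after resting, with the same antibody clone. Recovery implicates thawing, a persistent negative subset suggests biology, and uniformly bright staining points to the tag assay or genotyping.

If the overlap persists, stain fresh cells next time, or sort receptor-negative and receptor-positive fractions and genotype each.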